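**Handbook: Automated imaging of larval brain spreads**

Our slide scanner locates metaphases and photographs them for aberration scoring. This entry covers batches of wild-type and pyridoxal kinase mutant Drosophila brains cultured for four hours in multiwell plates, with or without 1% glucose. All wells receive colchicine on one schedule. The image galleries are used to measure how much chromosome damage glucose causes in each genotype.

1. Include 1.7 mM tyrosine in every well from the beginning. Otherwise, around 40% of dividing cells in glucose-treated mutants keep their spindles despite colchicine, potentially giving the scanner fewer usable metaphases. Tyrosine roughly halves that fraction.
2. Confine pyridoxal phosphate to rescue wells, because it suppresses breakage while improving arrest.
3. Give 10 µM colchicine for the last 90 minutes, and stain spare brains for tubulin, because some spindles will survive.
4. Also scan glucose-treated mutants prepared without tyrosine, because the evidence that it leaves breakage unchanged is limited.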